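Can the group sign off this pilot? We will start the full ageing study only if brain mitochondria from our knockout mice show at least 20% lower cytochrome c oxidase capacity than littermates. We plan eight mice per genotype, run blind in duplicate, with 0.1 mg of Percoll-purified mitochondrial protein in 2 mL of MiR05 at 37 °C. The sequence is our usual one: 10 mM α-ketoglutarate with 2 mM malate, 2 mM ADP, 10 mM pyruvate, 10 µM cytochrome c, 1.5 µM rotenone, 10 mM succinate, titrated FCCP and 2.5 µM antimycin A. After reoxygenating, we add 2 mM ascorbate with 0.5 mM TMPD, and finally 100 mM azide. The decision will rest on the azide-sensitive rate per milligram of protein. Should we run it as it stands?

By the time TMPD arrives, the oxidase is sitting in a chamber full of earlier additions, so I want to know whether any of them distorts its rate or its inhibition. Pyruvate and α-ketoglutarate catch my eye, because keto acids bind cyanide as cyanohydrins and can let inhibition wear off. But the inhibitor here is azide, which they do not trap that way, and 100 mM is ample.

Could the enzyme be short of electrons for reasons unrelated to its own capacity? Rotenone and antimycin block the chain upstream, while ascorbate and TMPD feed cytochrome c directly. Added cytochrome c covers losses through outer membranes damaged during purification, and FCCP removes the opposing proton gradient. TMPD at 0.5 mM may not give the absolute maximum, but both genotypes meet the same standard drive.

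Ascorbate and TMPD also consume oxygen chemically, helped by cytochrome c. That reaction continues after azide, so the subtraction accounts for it. It does vary with oxygen concentration, but the usual background correction handles that, and I see no reason to expect a genotype bias approaching 20%. Oxygen starvation seems unlikely too, with only 0.05 mg of protein per mL and reoxygenation immediately beforehand.

Then I wonder about the denominator. Expressing the rate per milligram of purified protein would miss a brain that simply has fewer mitochondria, but the criterion concerns the capacity of the mitochondria themselves. Nothing stated suggests that the genotypes purify differently. Eight mice each, blinded and in duplicate, is reasonable for a pilot looking for a deficit this large, although a result close to the threshold will inevitably be less decisive.

I am confident that the azide-sensitive rate measures what the decision needs. I would sign it off and run it as it stands.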